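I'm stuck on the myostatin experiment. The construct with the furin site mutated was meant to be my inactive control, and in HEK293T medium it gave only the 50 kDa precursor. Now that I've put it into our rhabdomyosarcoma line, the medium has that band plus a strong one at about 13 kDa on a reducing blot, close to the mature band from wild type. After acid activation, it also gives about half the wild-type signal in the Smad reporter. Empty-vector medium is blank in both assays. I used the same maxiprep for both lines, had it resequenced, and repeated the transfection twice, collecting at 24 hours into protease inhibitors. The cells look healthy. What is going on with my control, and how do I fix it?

Most likely your rhabdomyosarcoma cells are cutting the precursor at or near the mutated site, releasing active myostatin. The band size and acid-activated signal both fit, and your controls argue against a plasmid mix-up or degradation after collection. Cell lines differ in their proteases, so a mutation that blocks processing in HEK293T can fail elsewhere, and it leaves the growth factor itself intact. Another convertase, or simply more furin, could use the remaining basic residues, particularly if you changed only one. A different protease cutting nearby is the next possibility. Less likely, the construct is increasing endogenous myostatin, which the empty vector wouldn't reveal.

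To tell these apart, repeat the transfection with 25 to 50 µM decanoyl-RVKR-chloromethylketone during conditioning, using wild type to confirm that the inhibitor works. Loss of both band and activity points to a convertase. If they persist, try aprotinin, GM6001 and E-64 separately in the culture, since inhibitors added at collection cannot undo earlier cleavage. Also incubate mutant HEK293T medium with untransfected rhabdomyosarcoma cells overnight, as cleavage there would indicate a secreted or surface protease. A tag on the mature domain will show whether the band comes from your construct, though tagging can impair activity.

If a convertase is responsible, replace all the basic residues in the site and any neighbouring basic pairs. Scan the whole precursor for backup RXXR motifs too, including the mature domain, since a cut just inside it could pass for normal mature protein on a blot. These are only candidates, as folding can hide them, so test any suspect with a double mutant and confirm that it is still secreted. If the band persists or no convertase is implicated, purify it and map the cut by N-terminal sequencing or mass spectrometry before redesigning. Validate the new construct in medium from the rhabdomyosarcoma line, and any other line you use, by both blot and reporter, with and without acid.

If you simply need an inactive control, I would stop relying on cleavage resistance and mutate the receptor-binding surface of the mature domain, checking that it is still secreted and is silent in the reporter. Meanwhile, use empty vector, plus wild-type medium with follistatin or a myostatin-neutralising antibody. Include that blocker with the mutant medium too, to check the source of its signal, and treat any existing results with this mutant in these cells as coming from a partly active construct.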